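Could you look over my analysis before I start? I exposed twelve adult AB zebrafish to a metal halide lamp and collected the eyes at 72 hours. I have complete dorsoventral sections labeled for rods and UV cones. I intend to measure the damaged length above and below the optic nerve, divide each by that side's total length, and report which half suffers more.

Move your dividing line to the middle of the retinal arc. The zebrafish nerve sits ventrally, so central damage gets called dorsal, which can reverse your rod result even after normalization.

Trace length L from the ventral margin to the dorsal margin. Along it, mark each subtype's ventral border a and dorsal border b, using a fixed signal threshold against controls for rods. Ventral extent is max(0, min(b, L/2) − a), and dorsal extent is max(0, b − max(a, L/2)). Compare these within fish as percentages of L/2, keeping rods and UV cones separate.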